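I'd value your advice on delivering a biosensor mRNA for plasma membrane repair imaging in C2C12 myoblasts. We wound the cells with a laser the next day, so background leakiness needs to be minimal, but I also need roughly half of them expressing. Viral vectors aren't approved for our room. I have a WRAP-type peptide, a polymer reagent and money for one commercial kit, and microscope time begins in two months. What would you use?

I'd spend the money on Lipofectamine MessengerMAX. Half the cells expressing is a realistic target in C2C12 myoblasts, and an overnight recovery after a low dose should leave the membranes fit for wounding. WRAP peptides enter partly by disturbing membranes and would probably need more optimisation for mRNA, so I'd run yours and the polymer only as comparisons.

For the first attempt:

- Plate low-passage cells on glass to reach 50 to 60% confluence at transfection, since crowding starts differentiation.
- Per 24-well equivalent, try 100, 250 and 500 ng of mRNA with 0.75 or 1.5 µL of reagent.
- Incubate the reagent in 25 µL of Opti-MEM for 10 minutes, add the mRNA in another 25 µL, and wait 5 minutes.
- Add to cells in complete medium, replace it after 4 to 6 hours, and image at 18 to 24 hours.

Use capped, polyadenylated mRNA, ideally with N1-methylpseudouridine to limit innate immune stress. Choose the lowest dose that meets your target, because overexpressed calcium or lipid sensors can alter repair.

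Before microscope time begins, score expression and propidium iodide uptake at the intended imaging time, alongside untreated and reagent-only wells. On your first laser session, compare FM dye entry in transfected and untreated cells, using FM4-64 if your sensor is green. Baselines and resealing should match, while wounding without calcium gives you a failed-repair control.

If expression is low, a GFP mRNA will separate poor delivery from a dim sensor. If the cells are leaky, halve the dose or wait until 36 to 48 hours, provided the signal lasts. Switch to the peptide or polymer if either gives enough expression with less leak. For the peptide, consider mixing a batch with mRNA now, since WRAP5 particles can become gentler after a month at 4 °C and still express. That may not hold for your peptide or cells, so test it beside a fresh mix. Borrowed electroporation equipment is the best fallback, particularly if residual lipid affects repair, though allow at least a day for recovery.

Ask for a trial sample before buying, and freeze the mRNA in single-use aliquots at −80 °C.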